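To count the transmitter packets that a nerve releases, physiologists divide its full response by the response to one spontaneous packet. In hyperexcitable flies, those spontaneous events probably contain several packets, so the unit looks too big and the count comes out low.

To establish which genes lie together, geneticists sequence cloned DNA. Sometimes two unrelated pieces occupy one clone, and short reads make them seem parts of one piece. Both methods rely on a unit that may really be a bundle, a point that also concerns users of our cytometers.

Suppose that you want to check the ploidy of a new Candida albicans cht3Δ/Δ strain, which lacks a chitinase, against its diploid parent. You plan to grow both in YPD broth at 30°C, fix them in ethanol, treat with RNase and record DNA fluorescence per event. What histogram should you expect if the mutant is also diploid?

The histogram assumes one cell per event, and bundled units contribute their combined content. Your bundles are daughters still attached to their mothers. Expect extra peaks or a tail at high DNA content, which could lead you to discard a sound strain as polyploid. Gating them away may leave an unrepresentative minority.

Please bring cells grown to avoid this. The separation defect occurs in YPD broth at 30°C and 37°C, but has not been observed at 30°C on Winge agar (0.3% yeast extract, 0.2% glucose, 2% agar). Grow both strains on it for 24 hours, restreak for 14 hours, and harvest directly into PBS before fixing. The evidence is limited, so inspect a few hundred particles and confirm similar singlet fractions before comparing peaks.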